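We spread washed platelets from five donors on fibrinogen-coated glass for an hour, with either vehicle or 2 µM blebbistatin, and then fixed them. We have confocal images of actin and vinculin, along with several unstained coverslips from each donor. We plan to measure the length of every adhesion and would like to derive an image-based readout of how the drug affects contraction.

The dose is only 2 µM. Little myosin activity seems necessary to build full-length adhesions, so length barely responds while internal packing loosens. Looser packing means less label per unit size, which gives the readout. Image vinculin by STORM, find nanoclusters with DBSCAN, and calculate density as localisations divided by cluster area. Expect larger, sparser clusters. By STED, divide background-subtracted, integrated phalloidin intensity across bundles by their width, and measure myosin IIA cluster intensity. Both should fall. Stain and image each donor's conditions identically. These indirect indicators have limited supporting evidence, so confirm weaker traction on microposts.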